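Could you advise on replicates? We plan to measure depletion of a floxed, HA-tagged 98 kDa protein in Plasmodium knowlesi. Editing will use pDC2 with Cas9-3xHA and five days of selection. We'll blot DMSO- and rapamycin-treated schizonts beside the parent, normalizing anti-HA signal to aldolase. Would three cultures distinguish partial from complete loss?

That depends on what the band contains, because you are treating all the signal at one size as one protein. Molecules that travel together are added together, and replication repeats the error. People purifying antibody fragments from bovine plasma meet this when similarly sized bovine light-chain species hide inside the product's size-exclusion peak, making it look pure.

Your hidden companion could be a piece of Cas9, which excising the target would leave untouched. If the two started equally bright, complete loss would read as a 50% reduction in every culture.

In P. falciparum, 3xHA-tagged Cas9 can stay expressed after brief selection, producing a 168 kDa band and a presumed breakdown product around 95 kDa. Your parent cannot show either. Whether this happens in your species needs a pilot blot.

Add a stage-matched line expressing the same Cas9 and no other HA protein, and make sure it shows the upper band. Run the gel far enough to resolve a few kilodaltons, and confirm excision by PCR. Your target should be absent from both controls and weaken or disappear with rapamycin. If it won't separate, use a target-specific antibody. Then measure that band alone, and set the replicate number from its variability.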